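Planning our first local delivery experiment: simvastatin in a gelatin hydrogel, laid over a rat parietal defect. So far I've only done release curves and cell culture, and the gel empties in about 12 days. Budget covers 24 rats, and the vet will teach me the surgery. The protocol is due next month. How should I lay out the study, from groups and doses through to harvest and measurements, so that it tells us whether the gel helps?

I'd run three groups of eight: blank gel, low-dose gel and high-dose gel, all harvested at eight weeks. If you need to show that the whole product beats no treatment, replace the low dose with an empty defect. That is the better design if "the gel helps" is your main claim.

- Use male Sprague Dawley rats of about 12 weeks, with one 5 mm parietal defect each, since drug can reach a neighboring hole.
- Start around 0.1 and 0.5 mg simvastatin per defect, checked against papers using similar carriers. Milligram doses can inflame the overlying tissue.
- Trephine at about 1,500 rpm or less under saline, sparing the dura and sagittal sinus. Use identical, aseptically prepared discs and close the periosteum consistently.
- Randomize within surgery days, and write in isoflurane, buprenorphine, daily wound checks for a week and humane endpoints.
- Give calcein at 10 mg/kg at four weeks and alizarin at 30 mg/kg at six to follow formation without extra rats.
- Make blinded microCT bone volume in a fixed 5 mm cylinder your primary outcome, at 10 to 20 µm. Then halve each defect for undecalcified fluorescence and decalcified histology.

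Eight per group detects only large effects, about 1.5 standard deviations, so resist a second time point. Practice on cadavers first, and check release with collagenase, because gelatin may empty faster in a wound.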